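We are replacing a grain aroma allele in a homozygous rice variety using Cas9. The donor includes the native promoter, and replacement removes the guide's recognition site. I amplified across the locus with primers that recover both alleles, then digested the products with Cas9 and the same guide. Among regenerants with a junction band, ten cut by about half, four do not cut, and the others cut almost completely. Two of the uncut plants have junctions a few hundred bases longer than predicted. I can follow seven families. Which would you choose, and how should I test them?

Choose all four uncut plants and three half-cut ones. Complete resistance probably means Cas9 acted strongly and early, giving the best chance of a replacement that reaches the seed. Half digestion with a correct junction is tempting, but it often comes from chimerism or from recombined donor integrated elsewhere. That junction really exists in the genome, so a template-switching control will not expose it.

First, compare your primers with everything you transferred. A primer outside a homology arm may still bind another cassette.

Second, confirm the digests alongside untransformed rice, which must cut completely. Calculate cut signal over total signal, and group the plants near 0, 50, 75 or 100%.

Third, note the junction lengths and keep both long ones. They may represent donor inserted into donor, but they may equally be targeted events with end joining on the screened side.

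Fourth, allocate space to confirmed resistant plants, then to half-cut plants. The almost fully cut group comes last.

Fifth, self each choice and sample about twelve seedlings. A nonchimeric heterozygote gives at least one replacement homozygote with probability 1 − 0.75^n, which is 97% when n is twelve. Suspected chimeras need more seedlings.

Sixth, run an assay specific to the original allele and find negative seedlings that retain the junction. Sequence their spanning products to ensure that only the donor-derived allele is present, since an end-joined allele might also escape that assay. If the junction is inherited independently of the target, it sits at another locus.

Finally, examine both ends with a DNA blot and long-range PCR, even where the screened junction was perfect.

Support for this order is sparse and may not carry over to rice. Two ordinary mutations also give resistance, so let inheritance in your own families have the last word.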